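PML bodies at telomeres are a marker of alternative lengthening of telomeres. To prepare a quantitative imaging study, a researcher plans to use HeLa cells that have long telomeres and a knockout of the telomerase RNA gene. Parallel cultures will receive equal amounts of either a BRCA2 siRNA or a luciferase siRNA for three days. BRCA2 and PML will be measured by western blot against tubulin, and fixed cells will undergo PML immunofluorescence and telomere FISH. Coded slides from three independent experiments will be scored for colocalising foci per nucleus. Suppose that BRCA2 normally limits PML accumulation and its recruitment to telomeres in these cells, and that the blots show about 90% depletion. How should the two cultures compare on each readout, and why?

Let's take the readouts in turn. The blot measures extracted PML protein relative to tubulin, while the microscope counts places where PML and telomere signals overlap within optical resolution. Removing 90% of a protein that restrains both accumulation and recruitment should push both upwards. These cells need not already use alternative lengthening for that to happen, and their long telomeres give us good FISH signals.

Could we see the same thing if BRCA2 did nothing? PML is interferon-inducible, so an RNA-triggered response could raise it, as could an off-target effect. The luciferase siRNA matches the transfection and RNA dose, and ordinary short siRNAs are weak interferon triggers in HeLa cells. Sequence-specific effects remain possible, but to overturn our prediction they would have to oppose and cancel the effect of a strong knockdown. We have no reason to expect that. A second siRNA or a resistant BRCA2 construct would secure the attribution.

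We should also consider that more PML bodies produce more accidental overlaps. Both kinds of foci occupy a small fraction of the nucleus, so this background should be modest in three-dimensional stacks, though it will rise with PML number. Rotating one channel within each nucleus shows us what we would count without recruitment. Under our premise, real recruitment adds to that background.

So we expect the BRCA2 siRNA culture to show about a tenth of the control BRCA2 signal, more PML relative to tubulin, more or brighter PML bodies, and more PML–telomere colocalisations per nucleus, because the restraint has been lifted. The luciferase culture should stay at its low baseline, and telomere FISH alone should look broadly similar after only three days. We cannot predict the size of the increases, and they would show a gain in this marker without establishing that telomeres are being lengthened.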